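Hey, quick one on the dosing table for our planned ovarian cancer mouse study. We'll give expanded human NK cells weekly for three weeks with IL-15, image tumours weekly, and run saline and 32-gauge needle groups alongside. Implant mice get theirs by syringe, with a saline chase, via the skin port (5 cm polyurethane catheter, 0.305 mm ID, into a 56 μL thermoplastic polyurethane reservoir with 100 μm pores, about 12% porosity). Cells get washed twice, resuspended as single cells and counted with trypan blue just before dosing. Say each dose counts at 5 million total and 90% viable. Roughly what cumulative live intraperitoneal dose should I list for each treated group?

We start with 5 million cells at 90% viability, or 4.5 million live cells per dose, and ask whether much gets lost between syringe and peritoneum.

First, could cells be left in the device? The catheter holds π × (0.1525 mm)² × 50 mm, about 3.7 µL, so with the reservoir we have 60 µL plus the port. That would be a substantial part of a 200 µL injection, but we have a chase. Even if the reservoir mixes completely, three device volumes clear about 95% of suspended cells. Cells settle at roughly a few micrometres per second, so they have little time to drop out during a prompt injection and flush.

Could the pores clog? NK cells are roughly 10 µm across and the pores are ten times wider. Five million cells pack into roughly 2–3 µL, a small fraction of the reservoir, and 12% porosity gives about 15 pores per square millimetre. Washed single cells should pass readily. Tissue could cover some pores over the weeks, but it would have to obstruct much of the face to hold back the dose, and nothing here justifies a deduction for that.

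What about shear? At an assumed 10 µL per second, we get a wall stress of roughly 4 Pa in the catheter and 80 Pa in a 32-gauge needle with a bore near 0.11 mm. The needle is harsher, but transit takes only around ten milliseconds, so gentle injection should cause little killing.

We can therefore list about 13.5 million live NK cells per mouse for both the implant and needle groups, from three doses of 4.5 million (15 million total cells). Label it as the nominal administered dose, and record the chase volume, with roughly 200 µL being sensible if the port's dead space is small.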